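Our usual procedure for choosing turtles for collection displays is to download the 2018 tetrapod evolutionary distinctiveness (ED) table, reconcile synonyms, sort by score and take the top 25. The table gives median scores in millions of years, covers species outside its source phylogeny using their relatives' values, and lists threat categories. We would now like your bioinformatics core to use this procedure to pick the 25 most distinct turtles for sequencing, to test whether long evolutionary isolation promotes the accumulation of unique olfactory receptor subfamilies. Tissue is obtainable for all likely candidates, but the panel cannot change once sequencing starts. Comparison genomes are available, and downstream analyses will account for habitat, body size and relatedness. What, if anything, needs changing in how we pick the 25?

Your hypothesis concerns how long each lineage has evolved alone, so it matters how that time becomes a score. ED divides each branch of a dated tree among its descendant species, then sums each species' shares. A turtle can therefore score highly by belonging to an old, species-poor group even if it split from its sister fairly recently.

For species missing from the tree, the link is weaker still. Their scores are borrowed from relatives, so although expressed in millions of years, they contain no measurement of their own divergence. A young species could inherit a high score, while an isolated one could inherit a low score and miss the cut, though studies disagree on how much borrowed scores err in either direction. Taking medians and reconciling synonyms cannot recover that information. Threat categories do no harm, since you don't sort on them, and tissue availability won't skew the selection.

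Could the analysis repair a mistaken ranking? Comparison genomes can provide contrast, and your covariates address habitat, size and shared ancestry. You could even correct divergence times using the new sequences. But none of this restores an omitted lineage. I can't say how many places would change, but ancient turtle lineages are few, so each omission could matter in a fixed panel.

I would therefore replace the table ranking before sequencing. Use a current, dated molecular turtle phylogeny with near-complete species coverage, reconcile names against it, and take the 25 with the longest time since divergence from their nearest living relative. Calculate this on the full tree, since pruning inflates it. Where a plausible candidate or its likely sister lacks a molecular placement, resolve that with existing sequences or a few markers before locking the panel.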